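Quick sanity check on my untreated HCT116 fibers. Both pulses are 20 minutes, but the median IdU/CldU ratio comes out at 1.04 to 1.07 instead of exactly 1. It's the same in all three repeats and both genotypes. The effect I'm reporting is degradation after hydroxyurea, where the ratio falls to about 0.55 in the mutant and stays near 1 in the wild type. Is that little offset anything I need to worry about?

No, that offset is nothing to worry about. Ratios of 1.04 to 1.07 are ordinary for untreated fibers, and on a 20 minute pulse they amount to only about a minute of labeling. A small difference in handling time, analog uptake or how clearly the two antibodies show the track ends is enough to produce that.

Because it's the same in both genotypes and all three repeats, it can't explain a fall to 0.55 in the mutant alone. Correcting for it would only move that value to about 0.52, so your conclusion is unchanged.

For the write-up, I'd do the following:

- Show the ratios as measured, with untreated and hydroxyurea samples side by side for each genotype. There's no need to normalize them to 1.
- Compare against the matched untreated control rather than a theoretical ratio of 1, since hundreds of fibers can make even this trivial offset significant.
- Overlay the three experiment medians on the dot plot and run your statistics on those, testing whether the hydroxyurea effect differs between genotypes.

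Keep the labeling and staining exactly as they are for any follow-up experiments, since a baseline this steady is what you want.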